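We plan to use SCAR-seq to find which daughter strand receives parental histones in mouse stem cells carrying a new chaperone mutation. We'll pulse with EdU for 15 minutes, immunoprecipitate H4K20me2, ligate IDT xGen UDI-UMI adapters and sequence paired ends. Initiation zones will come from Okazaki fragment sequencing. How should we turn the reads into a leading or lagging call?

Your call will hang on a sign, and that sign depends on how reads relate to the molecules you captured. When a preparation exchanges two labels, their difference keeps its size, so nothing looks wrong.

Adapter geometry suggests that read 1 matches the nascent strand, but your adapters are reported to read its complement. The usual score would then make a lagging-biased mutant look leading-biased. The evidence is thin and the mechanism unknown.

With F and R as the forward and reverse read 1 signals, use (R − F)/(R + F), unless your pipeline already swaps strands. Negative scores left of initiation zones and positive scores to the right then mean leading bias. Put H4K20me2 from MCM2-2A cells through the same adapters and pipeline. It should show that pattern strongly, and if it comes out mirrored, reverse your sign.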